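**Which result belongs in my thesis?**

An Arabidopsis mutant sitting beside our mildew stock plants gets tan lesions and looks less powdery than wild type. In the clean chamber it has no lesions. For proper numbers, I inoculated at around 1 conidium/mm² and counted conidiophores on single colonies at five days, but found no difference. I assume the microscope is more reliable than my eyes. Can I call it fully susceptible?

Not yet, because both observations could be right. Plants beside the stocks probably receive many spores over many days. Dense infection can trigger earlier, wider necrosis, depriving the fungus of live cells, whereas your scattered colonies may have been scored before the leaf responded.

Try **about 100 conidia/mm², scored per leaf area at seven days**. Expose three-week-old mutants and wild type together, with agar-coated coverslips to measure what lands. Stain one leaf apiece from at least ten plants per genotype in trypan blue. Pick five 0.16 mm² fields at random on each leaf, even if they are dead or bare, and sum the mature conidiophores. Dividing by 0.8 gives conidiophores/mm², which works when colonies merge. Each plant is one replicate.

Include your low-dose assay as the early-growth comparison, and do an independent repeat. This recipe has not been widely validated, so watch your own plants and aim to harvest roughly three days after lesions emerge. If only the late count falls, report evidence of late-acting resistance associated with necrosis, leaving causation open.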